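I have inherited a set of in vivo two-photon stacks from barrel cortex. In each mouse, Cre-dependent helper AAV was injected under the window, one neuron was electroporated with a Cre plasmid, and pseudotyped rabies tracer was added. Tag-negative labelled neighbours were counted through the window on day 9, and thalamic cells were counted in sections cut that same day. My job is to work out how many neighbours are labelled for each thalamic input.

These stacks get their labelled cells by two routes. Tracer crosses synapses from the electroporated neuron, and it also directly enters neighbours whose helper makes a little TVA without Cre. Only one cell received the plasmid, but the AAV reached many. Neither a split-ATG design nor clean pseudotyping closes that second route, and its cells show no tag. They could be as plentiful as the real local inputs, although they shouldn't send tracer on to thalamus.

So counting every neighbour won't do. I want several mice treated identically except for the Cre plasmid, imaged on day 9 over the same volume and depth. The day matters because labelled cells keep appearing. I'll section these too, to verify an empty thalamus.

My estimate will be the mean neighbour count minus the mean control count, divided by the unaltered mean thalamic count. Then I'll redo each mouse with the highest control subtracted and see which conclusions hold. Any mouse left at zero or below stays in as locally indistinguishable from background. None of this identifies which individual neighbours are connected.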